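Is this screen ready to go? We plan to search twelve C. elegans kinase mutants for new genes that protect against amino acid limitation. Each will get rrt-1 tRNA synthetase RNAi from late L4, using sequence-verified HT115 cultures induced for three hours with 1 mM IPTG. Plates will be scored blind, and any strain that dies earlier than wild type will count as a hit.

Best answer: You are looking for differences in tolerance while disabling an essential process as hard as you can. Protective genes probably help only while enough of that process remains, and beyond that point everyone dies on much the same schedule.

At 1 mM IPTG, this RNAi can make even gcn-2 mutants, which really are more sensitive, look like wild type. I suspect your candidates could be hidden too, and you would discard true hits.

Before screening, titrate the induction down to a partial knockdown. Try 0.1, 0.25 and 1 mM on wild type and a gcn-2 mutant, with matching plate IPTG and empty-vector controls. Look for a dose at which wild type loses about 15–20% of its lifespan and gcn-2 loses more. Screen at that dose, keeping gcn-2 in every batch as your positive control.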